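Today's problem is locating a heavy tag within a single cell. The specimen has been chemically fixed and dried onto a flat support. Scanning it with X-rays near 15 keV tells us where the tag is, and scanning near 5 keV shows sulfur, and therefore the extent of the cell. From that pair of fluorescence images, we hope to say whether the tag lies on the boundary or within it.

The order can decide your answer. Take the high-energy tag image first, and the sulfur image last, as briefly as you can. Dried, fixed cells can still contract at 5 keV, possibly because they absorb much more dose there. Work the other way round, and a surface tag may retreat inside the boundary you just recorded, imitating uptake. Aligning on the support removes drift but leaves that deformation untouched. Not every laboratory finds this, so measure your cell in photographs taken before and after scanning.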